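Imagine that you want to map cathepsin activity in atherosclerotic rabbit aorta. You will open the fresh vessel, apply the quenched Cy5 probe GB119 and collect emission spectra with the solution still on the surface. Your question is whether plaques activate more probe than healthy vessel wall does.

1. Why might brightness mislead? Intact probe also contributes. On mouse tumor, activated GB119 has a shifted spectrum, but one unquantified example cannot guarantee this in arteries.

2. What should you measure? Record intact probe in a tube and on freshly dosed skin, and activated probe on plaque at peak signal. Subtract autofluorescence, unmix both with tissue and stage, and quantify the activated component. Verify suppression with 100-fold excess GB111-NH2, a cathepsin inhibitor.

3. Which analysis should you keep? Keep both components if removing the intact one appreciably changes the readings. Otherwise, use one spectrum, baseline subtraction and the inhibitor control.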